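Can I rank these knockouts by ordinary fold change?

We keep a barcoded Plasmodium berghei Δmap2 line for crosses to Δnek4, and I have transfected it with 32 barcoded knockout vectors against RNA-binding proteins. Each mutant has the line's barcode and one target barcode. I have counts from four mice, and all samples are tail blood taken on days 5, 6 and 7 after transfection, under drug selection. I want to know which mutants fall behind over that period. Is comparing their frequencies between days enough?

A parasite with one background barcode and one target barcode contributes equally to both counts, so the background should account for half the reads. That can change after a cross, when meiosis separates the loci and products carrying the background mutation may fare worse. In crosses to Δnek4, the Δmap2 share tends to become low and variable in oocysts and gland sporozoites. This is why mosquito screens check the share at each stage and, on limited evidence, favor Δhap2.

Your samples are all blood from the transfected mice. There has been no fertilization or meiosis, and the two barcodes remain in the same haploid genome. Ordinary fold changes will answer your question, and you can keep your line.

Divide each target's count by the sum of target counts in that sample. Within each mouse, take log2 of the day 7 frequency over the day 5 frequency, using day 6 to check the trend. Then summarize across the four mice. Be cautious with mutants starting below about 1%, and confirm interesting slow growers as clones.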